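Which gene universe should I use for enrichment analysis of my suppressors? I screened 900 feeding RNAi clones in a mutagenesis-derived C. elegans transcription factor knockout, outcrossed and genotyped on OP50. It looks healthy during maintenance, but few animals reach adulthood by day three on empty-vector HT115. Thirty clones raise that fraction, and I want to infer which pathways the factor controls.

Use the genes you successfully screened, but first establish whose phenotype they suppress. Your worms are already delayed without RNAi. An unrelated mutation can stay almost invisible on OP50 and become severe on HT115, as the copper-importer lesion in RB2355 does. Your enrichment could then describe modifiers of that second defect, whichever universe you choose.

Compare several homozygous outcrossed lines with wild type and an independent CRISPR null. Put bleached eggs on OP50 and on pure empty-vector HT115, and follow them to mid-L4, allowing at least five days. Purity matters because just 1% OP50 can relieve the delay, so a contaminated well could even pass for a suppressor.

If the new null develops normally, suspect the background, even if every outcrossed line is slow, because linked mutations often survive crossing. Rescreen in a validated line. If both alleles are delayed and the intended gene rescues them, the diet effect is real. Run enrichment on the hits that repeat in the independent null on clean lawns.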